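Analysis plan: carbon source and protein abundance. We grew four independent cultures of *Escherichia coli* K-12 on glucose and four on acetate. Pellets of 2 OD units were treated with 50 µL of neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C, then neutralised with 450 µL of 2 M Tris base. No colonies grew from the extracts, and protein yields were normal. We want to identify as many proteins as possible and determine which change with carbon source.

Take all eight extracts forward as prepared, digesting equal amounts of protein under identical conditions.

Brief TFA treatment can lose most peptide identifications in *Staphylococcus aureus*, even when killing is complete and protein yield looks normal. That species, or an untested one, would call for a comparison with bead-beating before the acid could be trusted. Our organism is ordinary laboratory *E. coli*, for which TFA gives comparable depth, so no additional extraction is planned.

1. Reduce and alkylate 20 µg of each extract, dilute about fivefold with water, and digest overnight at 37 °C with 1:50 trypsin.
2. Desalt and inject equal peptide loads in random order, using one acquisition method.
3. Search at a 1% false discovery rate. Report missed cleavages and coverage, calculated as proteins with at least two peptides divided by protein-coding genes. Single runs often cover 35–55%.
4. Normalise log2 protein intensities and compare carbon sources using moderated t-tests, with cultures as replicates. Report fold changes and Benjamini–Hochberg adjusted p-values.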